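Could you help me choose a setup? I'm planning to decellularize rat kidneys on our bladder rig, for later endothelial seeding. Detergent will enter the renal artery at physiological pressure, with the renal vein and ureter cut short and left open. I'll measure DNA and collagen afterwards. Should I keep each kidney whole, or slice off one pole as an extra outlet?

Whenever liquid is pumped into an intact organ, I ask whether it will accumulate in a cavity. If it does, the wall stretches and the washings linger, probably damaging matrix and letting debris resettle. A rat bladder fed through its ureters needs its apex removed, because filling leaves more DNA and less collagen.

Your detergent, however, travels through blood vessels. It passes from artery to capillaries and out of an open vein, while any filtrate has an open ureter. This is ordinary vascular perfusion, which is well established for whole kidneys, and the bladder finding doesn't apply to it. Slicing a pole would only sever vessels that you hope to seed.

Keep the kidney whole, perfuse through the artery at your planned pressure, and let it drain by its own routes.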